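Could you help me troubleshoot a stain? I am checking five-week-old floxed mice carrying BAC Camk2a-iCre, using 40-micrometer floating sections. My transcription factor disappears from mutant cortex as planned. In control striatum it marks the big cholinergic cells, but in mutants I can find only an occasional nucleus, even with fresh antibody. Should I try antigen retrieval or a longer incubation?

Your stain may be fine. That line isn't restricted to projection neurons, and it hits about 80% of striatal cholinergic interneurons. For a readily deleted gene concentrated in them, losing 80–90% of positive nuclei is expected. Keep your protocol, add choline acetyltransferase (ChAT), and count both markers per square millimeter in matched mutant and Cre-negative sections. If ChAT density holds while your factor drops, the neurons have survived and lost the protein. Because those percentages rest on sparse evidence, confirm recombination by scoring ChAT cells in a Cre reporter cross.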